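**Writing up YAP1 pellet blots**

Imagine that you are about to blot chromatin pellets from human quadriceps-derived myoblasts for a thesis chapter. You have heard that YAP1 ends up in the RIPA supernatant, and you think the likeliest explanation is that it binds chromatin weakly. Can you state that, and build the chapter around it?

RIPA does remove YAP1 from these pellets, but weak binding is an unproven explanation, so you cannot build on it.

1. Offer it only as a possibility, because extraction does not measure affinity.
2. Establish location by ordinary fractionation alongside immunofluorescence, because fractionation results vary by lab.
3. Before harsh washing, crosslink intact cells with 1 mM DSP, which preserves pellet YAP1. Keep an untreated control for comparison.
4. Since DSP may also catch unbound molecules, base the chapter's binding claims on ChIP-qPCR and nuclease release compared with a mock digest.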